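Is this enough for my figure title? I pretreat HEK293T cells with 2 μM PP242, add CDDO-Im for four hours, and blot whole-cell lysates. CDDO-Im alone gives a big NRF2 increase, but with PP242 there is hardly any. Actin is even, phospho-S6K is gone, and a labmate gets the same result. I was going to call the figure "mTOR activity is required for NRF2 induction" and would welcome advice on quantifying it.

What you can say today is "PP242 prevents NRF2 induction," noting that this may be independent of mTOR. In your cell line, Torin1, rapamycin and starvation can all spare a response that PP242 abolishes. Losing phospho-S6K doesn't establish why NRF2 stayed low, and your labmate would reproduce an off-target effect too. Nor does being short-lived automatically make a protein dependent on mTORC1.

Set up ten conditions: vehicle, PP242, Torin1 (initially 250 nM), rapamycin (20–100 nM) and withdrawal of serum and amino acids, each with and without four hours of CDDO-Im. Use the same oxygen level throughout, as several electrophiles induce much less NRF2 at 1% oxygen.

Spend your effort on Torin1. It is a structurally different active-site inhibitor, whereas rapamycin leaves much 4E-BP1 phosphorylation and short-term mTORC2 activity standing. Probe phospho-S6K and phospho-4E-BP1 beside NRF2, plus phospho-AKT Ser473 if your claim covers mTORC2. Adjust the Torin1 and PP242 doses until those markers fall equally.

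To quantify each repeat, use:

Induction = (NRF2/actin with CDDO-Im) − (NRF2/actin without it).

Test whether that value differs between each treatment and vehicle. Finding significant induction in one group and not in another is no substitute.

If PP242 stands alone despite matched markers, call the effect probably off-target. If both active-site inhibitors work, mTOR becomes a reasonable candidate to confirm genetically.

Afterward, look for the affected step by stopping degradation for three to four hours with 2 μM MLN4924 or 10 μM MG-132, with and without PP242. If NRF2 builds up normally, reduced synthesis is unlikely. If it doesn't, that still leaves the drug's target open, as would a drop in overall translation.

Do run this yourself with CDDO-Im, because findings differ among labs. The off-target reading has only a little Western blot support in one line, with no genetics or alternative target behind it. Other cells and prolonged inhibition may behave differently.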